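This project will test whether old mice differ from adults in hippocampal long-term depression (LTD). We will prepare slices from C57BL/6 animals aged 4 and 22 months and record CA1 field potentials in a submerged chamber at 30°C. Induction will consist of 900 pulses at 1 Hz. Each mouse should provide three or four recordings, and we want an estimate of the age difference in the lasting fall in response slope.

The natural first choice would be to rest the slices for an hour, record until evening and pool everything by age. That can mislead. In submerged rat CA1 slices at 25–28°C, LTD is absent for the first three hours or so, aged slices show half the adult amount or less at 3–5 hours, and the gap largely closes by 5–7 hours. Those timings are not established for mice or warmer baths, so we will measure the time course in our own preparation.

First, we will log each dissection as time zero and record the start of every train against it.

Second, both ages will follow the same timetable, with fresh slices induced at approximately two, four and six hours. Ages will alternate across recording days. When a recording is delayed, we will use its actual time and schedule a corresponding slice in the other group, so that neither age is systematically later.

Third, we will calculate each slice's percentage depression from baseline over a fixed interval after the train. Slices from one mouse will be treated as repeated measurements of that animal.

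Fourth, before pooling anything, we will plot LTD against hours since dissection for each age. If either end of the range is thinly covered, or LTD is only beginning to appear in the last recordings, we will add early or late slices. Both curves are needed, since a steady adult response would not show that the aged response is steady too.

That plot will determine the final analysis. If LTD is robust and flat across our range at both ages, we will keep our usual recovery time and report one time-matched comparison. If it changes with time in either group, we will set early and late windows from the overall time course, fill both with time-balanced slices from each age, and report the age difference separately for each window.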